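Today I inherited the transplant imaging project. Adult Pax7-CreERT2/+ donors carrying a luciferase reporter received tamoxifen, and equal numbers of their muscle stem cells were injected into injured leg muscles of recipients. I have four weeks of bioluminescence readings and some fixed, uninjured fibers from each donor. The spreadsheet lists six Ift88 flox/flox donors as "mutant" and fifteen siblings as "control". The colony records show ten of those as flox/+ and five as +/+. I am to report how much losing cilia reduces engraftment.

The control label needs fixing before I fit anything. Ten of those donors had Cre, tamoxifen and one floxed allele, so the cells they supplied were missing a copy of Ift88. That can be enough to reduce ciliation and regenerative ability. The cells carry their genotype into the recipient, so measuring light leaves me with the same problem I would have measuring force.

How much could it matter? The pooled difference equals the true difference times (1 − ph). Here p, the heterozygous share of controls, is 10/15, and h is the fraction of the knockout deficit they show. Supposing h were 0.5, I would report only two thirds of the real effect. The extra donors would just make me more precise about the wrong quantity.

I will work in this order.

1. I will relabel every graft by donor genotype, with only the five +/+ donors as controls.

2. I will average the week four signal across recipients of the same donor, so each donor counts once.

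3. I will compare flox/flox with +/+ and give the difference with its confidence interval. That answers the question I was set.

4. I will show flox/+ separately and calculate h as (control − heterozygote)/(control − knockout), provided the denominator is clearly above zero.

5. I will stain about 20 fibers from each of at least four donors per genotype for PAX7, detyrosinated tubulin and FOP. A FOP spot persists without a cilium, so I need to see a shaft. I will score absent, under 1 µm or longer, then compare percentages per donor. Simply spotting some cilia would miss a partial loss.

Little evidence exists on how large the one-copy deficit is, so I cannot assume a value for grafts. My own estimate will be noisy too, and a nonsignificant result will not persuade me to restore the old labels.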